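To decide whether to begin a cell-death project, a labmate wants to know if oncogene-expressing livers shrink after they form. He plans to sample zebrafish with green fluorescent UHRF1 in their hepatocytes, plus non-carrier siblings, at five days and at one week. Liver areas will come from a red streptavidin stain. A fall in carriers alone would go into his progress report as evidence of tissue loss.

The proposed result would not establish tissue loss. Carrier livers can become unstainable over this interval while staying visible in green, and siblings continue to stain. That alone could produce the fall he is looking for.

He should trace carriers in green at both ages and siblings in red, since the labels give comparable carrier areas at five days. He should also stain the groups together, count and retain unstained animals, and check both labels against a nuclear counterstain outline at each age. If neither fits, anatomy should be used throughout.

Should the red signal disappear, he could safely write, "Reporter-positive livers lacked streptavidin staining, probably reflecting a decline in specialised hepatocyte function." Writing "the livers were destroyed" or "UHRF1 abolished biotin storage" would overreach. Likewise, a smaller green outline supports "reduced reporter-positive area", but calling it the full size deficit needs the anatomical check, as altered tissue might escape the reporter.

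He should name each group's label and base the project decision on shrinkage confirmed by anatomy.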